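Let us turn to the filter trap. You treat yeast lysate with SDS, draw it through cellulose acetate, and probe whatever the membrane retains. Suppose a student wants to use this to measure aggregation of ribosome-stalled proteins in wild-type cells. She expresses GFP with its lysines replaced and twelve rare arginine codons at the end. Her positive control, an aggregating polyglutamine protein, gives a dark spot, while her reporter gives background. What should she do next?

She should question the reporter, since her positive control only tests the apparatus. Taking away lysines helps a stalled chain escape Ltn1 and acquire Rqc2's alanine-threonine tails. It does not ensure that enough protein survives to give visible aggregates. Lysine-free GFP accumulates poorly, perhaps because it misfolds, and a membrane cannot catch what the cell has already destroyed.

So she needs a carrier that copes with the substitutions. She takes HA-tagged Protein A ZZ, changes all its lysines to arginines with yeast-preferred codons, and follows it with a hammerhead ribozyme, leaving out the stop codon. Ribosomes then stall at the cut end of the message.

Before filtering anything, she blots versions that do have a stop, with and without lysines, and checks that their levels match. She clears lysates at only about 1,000 g for five minutes, and includes an rqc2 deletion.

Remember that support for this pairing comes from qualitative westerns, with each element's contribution unresolved. She should keep the pairing and confirm that her spots track a slow, RQC2-dependent smear on a gel.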